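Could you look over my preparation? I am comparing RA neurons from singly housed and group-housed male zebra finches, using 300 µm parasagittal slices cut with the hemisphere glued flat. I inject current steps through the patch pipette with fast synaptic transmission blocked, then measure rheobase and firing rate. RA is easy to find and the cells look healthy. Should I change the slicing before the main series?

Keep cutting flat parasagittal slices. The plane becomes a concern when you measure the total strength or number of HVC inputs, because axons that leave the slice are severed and drop out of the maximal evoked current. That is when a ramp of about 26° is worth trying. You are driving cells through the pipette with synaptic transmission blocked, so your measurements do not require a continuous HVC tract. Choose slices with plenty of healthy RA, prepare both housing groups identically, and run your current steps as planned.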